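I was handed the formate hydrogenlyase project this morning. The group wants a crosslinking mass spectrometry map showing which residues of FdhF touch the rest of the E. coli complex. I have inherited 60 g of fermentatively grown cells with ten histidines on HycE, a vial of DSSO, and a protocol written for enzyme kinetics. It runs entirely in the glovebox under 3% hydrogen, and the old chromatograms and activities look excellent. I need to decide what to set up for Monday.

A crosslink can only report a partner that is still attached when the reagent goes in. FdhF is loosely held, and purification under hydrogen removes nearly all of it while leaving an active, well-behaved hydrogenase. Those old chromatograms therefore tell me nothing about my target. Reduction of a metal site in HycF might weaken the contact, though that is unproven. Changing how I break the cells is unlikely to help.

So my main decision is to work in air, from lysis until the crosslinking is quenched. The fermentative cells are fine as they are.

I will sonicate 15 g in 20 mM HEPES pH 7.5, 200 mM NaCl and 1 mM DTT. That much DTT is acceptable. HEPES replaces Tris because Tris would consume the DSSO, and I must confirm that FdhF survives the swap.

I will clear the lysate at 4,000g for 15 minutes, pellet membranes at 100,000g for an hour, and extract them for an hour in 0.5% LMNG. Later buffers get 0.005%. I will load and wash the nickel resin at 50 mM imidazole and expect elution around 70–300 mM. Gel filtration without imidazole should give two main species. I want the earlier, as the later is missing HycC and HycD.

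I will pool only fractions in which the 80 kDa band travels with the Hyc subunits, and have mass spectrometry confirm that it is FdhF. It should be substoichiometric. This approach rests on one laboratory's experience, so I will measure my yield before touching the other 45 g.

Then I can crosslink, quench and digest, looking for links to HycB and HycF. Hydrogen uptake will probably drop about twentyfold, which I can accept. I will label the map as that of the air-exposed complex and be wary of links near the [NiFe] site or membrane junction. Any kinetics will need a separate glovebox preparation.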